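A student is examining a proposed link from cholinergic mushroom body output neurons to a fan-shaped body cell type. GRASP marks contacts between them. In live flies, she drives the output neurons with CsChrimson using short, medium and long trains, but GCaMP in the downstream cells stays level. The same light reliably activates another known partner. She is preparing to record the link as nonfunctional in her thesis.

**1. Why is her conclusion premature?**
Inhibition in the living brain can conceal one target's entire response across stimulation patterns, even while another target responds.

**2. What should she do first?**
She should apply 150-300 µM picrotoxin with 50 µM CGP54626, as starting doses, for 15 minutes. With the drugs present, she should stimulate again and image the contacted dendrites.

**3. What would make a new signal credible?**
Blocking inhibition releases spontaneous activity, so the signal must be time-locked to stimulation and absent from equally treated flies lacking retinal or the driver.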